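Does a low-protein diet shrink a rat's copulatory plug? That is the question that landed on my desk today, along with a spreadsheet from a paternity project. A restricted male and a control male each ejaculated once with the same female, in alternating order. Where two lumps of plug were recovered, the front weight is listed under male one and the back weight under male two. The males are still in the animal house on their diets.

First I must replace those paired entries with missing values, because neither is a measurement of one rat's plug. The weights themselves move to columns for cervical piece, rear piece and total.

The spreadsheet assumes that the break is where one ejaculate ends. Yet in bank voles the front lump can hold both males' protein, with just a portion of the second male's behind it. That would make male two look smaller than he is and inflate what remains from male one, who may also have lost material. There is too little evidence to supply a correction or say how often rats are affected. Finding out would mean labelling one rival and sampling both halves of each lump.

Luckily, I still have the animals. I will rest each male for a week or more, mate him with a female of his own, and weigh that plug for the diet comparison. Seminal vesicle mass is my fallback, provided it tracks single-mating plug mass in these rats. My report will count the excluded matings, which stay in the retention table as unconfirmed.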